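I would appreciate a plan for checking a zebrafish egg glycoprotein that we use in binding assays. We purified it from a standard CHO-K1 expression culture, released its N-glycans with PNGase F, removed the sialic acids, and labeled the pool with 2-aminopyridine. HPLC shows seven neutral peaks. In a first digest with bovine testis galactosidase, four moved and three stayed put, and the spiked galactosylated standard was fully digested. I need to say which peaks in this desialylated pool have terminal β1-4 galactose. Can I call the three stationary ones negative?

Yes, provided the routine controls below hold. An unchanged peak is misleading when the material may contain Galβ1-4Gal, as glycans made in zebrafish eggs can. That cap resists bovine galactosidase and also blocks α1-3,4 fucosidase. Your protein was made in CHO-K1 cells, and the host supplies the glycosylation machinery. These well-characterized cells put galactose on GlcNAc in their N-glycans and do not make the fish cap, so the usual reading applies.

1. Split the labeled pool into matched aliquots. Give one active galactosidase and the other heat-inactivated enzyme, using the supplier's buffer and incubation conditions.
2. Include your ordinary galactosylated standard. It is a suitable control here because it presents the same linkage as your sample. Require complete conversion.
3. Run both aliquots under identical HPLC conditions, with a glucose ladder to correct for retention drift.
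4. Match disappearing peaks to their products. Digestion products can land on existing peaks, so a stationary peak may grow. If an assignment is unclear, collect that peak and digest it separately, or check for losses of 162 Da by LC-MS.
5. Score peaks that shift only with active enzyme as positive. The bovine enzyme also cleaves β1-3 galactose, but β1-4 is the expected linkage in this host. Use a β1-4-specific galactosidase if your report requires the linkage to be shown directly.
6. Score peaks that remain unchanged as negative. They are likely to be oligomannose glycans or complex glycans ending in GlcNAc, which you can check against routine standards.

Standard CHO-K1 cells do not normally make Lewis x, and core fucose does not obstruct galactosidase, so you can omit fucosidase pretreatment. You also have no need for a capped standard, methylation analysis, or NMR. State in the report that the scores describe the desialylated recombinant material, since removing sialic acid exposes galactose that was previously covered.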